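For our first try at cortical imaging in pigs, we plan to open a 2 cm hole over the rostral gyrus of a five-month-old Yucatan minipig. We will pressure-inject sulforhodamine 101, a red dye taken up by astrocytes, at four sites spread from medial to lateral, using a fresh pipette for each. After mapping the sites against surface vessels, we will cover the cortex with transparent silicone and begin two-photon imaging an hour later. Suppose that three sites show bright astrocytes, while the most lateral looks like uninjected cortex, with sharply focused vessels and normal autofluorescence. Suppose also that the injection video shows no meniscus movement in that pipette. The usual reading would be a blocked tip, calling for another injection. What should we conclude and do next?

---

Let's trace what has to happen for a site to look bright. Dye has to leave the pipette, stay in the cortex and enter astrocytes, and then light has to get in and back out. A dark site could mean failure at any of those steps, and another injection only helps with some of them.

I'd wonder first about the optics, since the lateral edge of a 2 cm opening could curve away, sit under thicker silicone or be shaded by bone. But the vessels there are sharp and the autofluorescence is normal. Anything that hid a bright dye should also have dimmed that much weaker signal. Looking in the wrong place seems unlikely too, because we mapped the sites against the vessels.

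Could pig astrocytes take up the dye poorly, or could an hour be the wrong interval? Three bright sites in the same animal argue strongly against both. A regional difference in uptake is conceivable, as is dye refluxing along the track or escaping into a sulcus. All of those require fluid to have left the pipette, though, and the meniscus didn't move.

So how far can we trust the meniscus? A very small ejection might not shift it visibly, but then we would probably see at least a small labelled patch. The video and the fluorescence are independent observations, and both point to no delivery. Each site also had a fresh pipette, so one failure among three successes needs no special explanation. Strictly, a loose pressure connection would look the same as a plugged tip, but remounting a pipette and seeing it eject would deal with either.

I'm quite sure this is a failed injection, most likely a blocked tip, and it tells us nothing about lateral astrocytes. Let's lift the silicone and reinject that site with a fresh pipette, watching that the meniscus actually advances this time. Then we can cover it again and image the three good sites while the new one loads.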